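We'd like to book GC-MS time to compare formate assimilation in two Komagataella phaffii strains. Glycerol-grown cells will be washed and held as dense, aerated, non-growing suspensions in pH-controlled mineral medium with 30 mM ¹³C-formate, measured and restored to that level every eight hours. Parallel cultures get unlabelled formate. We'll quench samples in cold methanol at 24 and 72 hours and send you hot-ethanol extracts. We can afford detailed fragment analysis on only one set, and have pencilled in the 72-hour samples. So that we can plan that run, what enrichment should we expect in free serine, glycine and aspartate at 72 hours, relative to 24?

Longer labelling usually gives higher enrichment when new biomass accumulates. These cells are not growing, however, and hot ethanol extracts small free amino acid pools that turn over. Their enrichment reflects the recent balance of labelled synthesis and unlabelled supply.

Most formate consumed by this yeast should be oxidized by formate dehydrogenase and leave as carbon dioxide. A small share can enter the folate pool and label serine, while reverse glycine cleavage could label glycine. Aspartate can acquire label downstream of serine or through refixation of labelled carbon dioxide, so it is weaker evidence of direct assimilation. With little demand for new protein, these routes have no obvious reason to accelerate after the first day.

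Meanwhile, the cells contain a large reservoir of unlabelled carbon from growth on glycerol. During prolonged starvation, storage carbohydrate is mobilized and autophagy releases amino acids from old protein directly into the pools being measured. Protein holds so much more serine and glycine than the free pools that modest breakdown can outweigh a weak assimilation flux. Declining enzyme activity or viability by the third day would push the same way, and could differ between strains.

Regular replenishment makes lasting tracer exhaustion unlikely, and pH control removes the drift caused by formate consumption, but neither prevents this internal dilution. Leakage during methanol quenching should mainly reduce signal without changing isotope ratios. The unlabelled cultures correct for natural abundance only.

Enrichment at 72 hours should therefore be expected to be similar to or lower than at 24, with a real risk of decline in all three amino acids. Confidence is moderate, and lowest for aspartate because refixation may sustain its label. The size of any fall cannot be predicted from these details. Assign the detailed fragment analysis to the 24-hour samples, and keep the later extracts frozen.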